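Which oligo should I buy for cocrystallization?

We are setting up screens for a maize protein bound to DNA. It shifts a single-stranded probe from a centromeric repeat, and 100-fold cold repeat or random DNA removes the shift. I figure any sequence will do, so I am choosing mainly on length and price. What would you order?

Best answer: Order a small binding panel before buying in bulk: both repeat strands individually, their duplex, and shuffled versions with the same length and composition. Measure each apparent Kd by protein titration, using surface plasmon resonance for example, and base your screens on the tightest binder.

Your gel leaves room for strong selectivity, because a poor ligand in 100-fold excess can still soak up the protein. The probe's complement might also bind much better than anything you tried. With an arbitrary oligo, you could spend months solving a complex that lacks the sequence-specific contacts.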